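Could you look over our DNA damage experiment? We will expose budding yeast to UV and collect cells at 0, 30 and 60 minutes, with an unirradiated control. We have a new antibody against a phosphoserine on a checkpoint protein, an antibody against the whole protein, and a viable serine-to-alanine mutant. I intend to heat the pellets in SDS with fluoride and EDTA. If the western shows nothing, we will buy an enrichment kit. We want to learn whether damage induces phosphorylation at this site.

Compare two extractions before spending anything on enrichment. Heating yeast in SDS can wipe out a phospho-specific signal even when fluoride and EDTA are included. Cdc34 phosphoserine 97 behaves this way for reasons that remain obscure, and a plain glass-bead lysate shows it without enrichment. Your site could behave similarly or be among the many that tolerate a short boil.

1. Split one irradiated culture at the time when you most expect phosphorylation. Process half by your hot SDS procedure.
2. Spin the other half at 4°C and freeze the pellet in liquid nitrogen without delay.
3. Wash that pellet in water and take it up in 300 µl of 50 mM Tris-HCl pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100 and 50 mM NaF, containing protease inhibitors.
4. Disrupt with 0.5 mm acid-washed glass beads until you have roughly 5 µg/µl protein, normally after three one-minute rounds.
5. Mix about 50 µg with Laemmli buffer and, for safety's sake, leave it unheated. Run an equal amount of the hot extract beside it and probe with both antibodies.
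6. Verify any band. It should be absent from your alanine mutant and from excess unphosphorylated recombinant protein. If you can make a truncated version, the band should shift with it.

If both preparations are blank, test the antibody on a phosphorylated standard. Add some of that standard before lysis as well, to see whether its signal survives each procedure. Without those controls, an empty lane says little about the checkpoint.

Then let the pilot choose the extraction for all your time points and the unirradiated control. Keep hot SDS if its specific signal is equal or stronger, because it rapidly denatures phosphatases that can stay active in a native lysate. If beads give the better signal, run the entire UV series with unheated bead lysates.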